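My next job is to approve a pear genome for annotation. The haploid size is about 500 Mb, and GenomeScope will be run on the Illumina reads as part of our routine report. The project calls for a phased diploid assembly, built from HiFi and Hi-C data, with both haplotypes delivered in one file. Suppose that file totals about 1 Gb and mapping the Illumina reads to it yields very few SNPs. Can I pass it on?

Extra length with few SNPs reminds me of *Halicephalobus mephisto*. Shattered short-read assemblies of that nematode swell by about half, largely in pieces below 1 kb, even as they lose true sequence. If I were aiming for a single haploid representation from short reads, I would compare totals at 200 bp and 1 kb and set mapped heterozygosity beside GenomeScope's figure. A big drop together with a SNP shortage would send me back to the assembler.

But this file is meant to contain both haplotypes. Two copies of 500 Mb make 1 Gb, which is just the size we asked for. A read covering a heterozygous site will generally align to the haplotype it came from and match it, leaving no variant to call. GenomeScope estimates the differences between the two haplotypes, so its figure ought to exceed my mapped SNP rate. Neither reading gives me a reason to rebuild.

I'll do the ordinary completeness and phasing review for each haplotype and send the genome on for annotation.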